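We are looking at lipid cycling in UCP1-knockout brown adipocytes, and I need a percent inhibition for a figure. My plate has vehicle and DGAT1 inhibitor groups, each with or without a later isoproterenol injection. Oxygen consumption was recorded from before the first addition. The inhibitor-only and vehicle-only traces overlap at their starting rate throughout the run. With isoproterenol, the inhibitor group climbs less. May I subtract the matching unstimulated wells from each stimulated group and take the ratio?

A stimulated trace contains resting respiration, the agonist response, and whatever the inhibitor does to either. Subtracting inhibitor-only wells becomes misleading when the compound raises resting respiration without adding to the peak, as thapsigargin can. You would then remove too much from the treated group, and would need to work from the pre-drug readings instead.

Here the inhibitor-only trace stays with vehicle at the starting rate. You are taking the same background from both groups, so your subtraction is sound.

At the time of the peak, subtract the vehicle-only mean from the vehicle-plus-isoproterenol mean, and call that V. Subtract the inhibitor-only mean from the inhibitor-plus-isoproterenol mean, and call that I. Percent inhibition is 100 × (1 − I/V).

Calculate one value per independent preparation and show all four traces beside the summary. Provided your routine viability check is satisfactory, describe the result as the share of the response sensitive to DGAT1 inhibition. A reduction is consistent with a contribution from fatty acid re-esterification.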